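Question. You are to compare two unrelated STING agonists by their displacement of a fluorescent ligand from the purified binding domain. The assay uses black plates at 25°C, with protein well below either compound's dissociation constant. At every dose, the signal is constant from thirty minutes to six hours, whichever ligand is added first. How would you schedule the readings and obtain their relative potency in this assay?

Model answer. Giving different compounds one incubation can bias a comparison if it suits only one of them. In cells that accumulate a reporter, a slow agonist may continue gaining potency after a fast one settles, making their ratio depend on the hour.

For that to happen, at least one curve must still be moving. Here both are stable and independent of the order of addition, which shows that binding is at equilibrium.

One endpoint is therefore sufficient. Read replicated full curves at a convenient time, such as one hour, fit the half-maximal displacement concentrations, and report their ratio as relative binding potency.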